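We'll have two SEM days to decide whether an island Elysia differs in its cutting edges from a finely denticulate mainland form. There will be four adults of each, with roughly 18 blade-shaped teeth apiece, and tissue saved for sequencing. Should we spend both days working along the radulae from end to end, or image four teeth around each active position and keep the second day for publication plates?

The choice turns on whether one neighbourhood in a row of similar structures tells you about the remainder. If the row is patchy, a small window can look uniform simply because of where it falls. Two rows with the same mixture can then seem quite different, and nothing inside either window warns you.

Four teeth are less than a quarter of one of your radulae. Smooth patches in the island animals could give you an apparent new species, while denticulate patches in the mainland ones could conceal smooth teeth there. Such mixtures do occur in Elysia, and the descending limb can't be written off as worn, since it may show denticles when the active tooth doesn't. The material behind this is slight, enough to show that it happens but not how often or for what reason.

Go from end to end, and choose your plates from those images. Start with a side-on overview showing both limbs, and number away from the active tooth. Follow the full edge of each mature tooth you can reach, and change the tilt before deciding that denticles are absent. Anything concealed, dirty or chipped is unscorable. Give the denticulate count over the scorable count, separately for each limb and animal. If a radula has both states, its plate should show both with their positions, and any case for an island species will also need evidence from DNA, tooth tips or soft anatomy.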